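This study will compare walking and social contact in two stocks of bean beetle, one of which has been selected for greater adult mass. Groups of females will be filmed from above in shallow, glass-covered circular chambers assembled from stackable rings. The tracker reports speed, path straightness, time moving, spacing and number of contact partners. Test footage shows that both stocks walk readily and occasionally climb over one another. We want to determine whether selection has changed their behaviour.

Chamber height will be settled before the stocks are compared. In fruit flies, a lid that permits walking can still distort it, and the larger sex is affected more. Lowering our lid until climbing stops could likewise produce a false stock difference. This is unconfirmed for beetles, and the 3 mm recommended for flies cannot simply be borrowed.

1. We will pilot both stocks at a candidate height that comfortably clears the heavier beetles and at a greater height, using independent replicate groups. Beetle number and even visible lighting will be held constant, since encounters and illumination can alter movement.

2. Each chamber will contain one stock, sex and treatment. Metrics will be averaged over its beetles, giving one observation per video. These averages should tolerate identity swaps, which we will verify by manually correcting several videos. Any analysis of individuals will use corrected tracks.

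3. We will plot occupancy against distance from the wall and place a boundary where the peripheral peak ends. Edge and centre will be reported separately, because a central effect can vanish in a whole-chamber mean.

4. For each stock and metric, we will calculate d = (mean at lower height − mean at greater height) / the larger of the two standard deviations.

5. We will regress heavy-stock d on light-stock d across metrics, fitting locomotor and social measures separately. A slope far from one will suggest unequal sensitivity. Because equal distortion also gives a slope of one, we will inspect the d values themselves, particularly for straightness and central movement. Magnitudes near 0.2 will count as small and those near 0.8 as large.

6. We will adopt the candidate height only if effects are small in both stocks. Otherwise we will pilot taller chambers, checking for parallax error. The final comparison will use one common height, which we will report with the results.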